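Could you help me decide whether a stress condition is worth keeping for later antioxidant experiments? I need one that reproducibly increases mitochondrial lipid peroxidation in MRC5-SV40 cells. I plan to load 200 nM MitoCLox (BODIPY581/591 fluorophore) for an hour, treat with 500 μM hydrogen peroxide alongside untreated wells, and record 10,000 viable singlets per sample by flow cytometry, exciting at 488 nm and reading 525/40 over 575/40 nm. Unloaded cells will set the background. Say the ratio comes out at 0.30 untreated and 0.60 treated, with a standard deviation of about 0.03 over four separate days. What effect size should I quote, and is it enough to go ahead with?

Let's start with what the ratio means. Oxidation shifts this dye's emission from orange-red to green, so 525 over 575 should rise, and we go from 0.30 to 0.60. That difference is ten times the day-to-day standard deviation.

Could our optics mislead us? The 488 nm laser excites the reduced dye inefficiently, and some oxidised emission spills into the 575 channel. Both can limit the range, but they would matter for this decision only if they buried the response in noise, and we can see that they haven't. We might also wonder whether peroxide changes dye retention or simply kills cells. The ratio largely cancels differences in dye amount, provided both channels stay well above the unloaded background, and gating on viable singlets removes dead cells. Neither is a likely explanation for a consistent doubling.

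So we quote a twofold increase in the MitoCLox oxidation ratio, or an absolute rise of 0.30, with a rough 95% confidence interval of 0.25 to 0.35 if we treat the groups as unpaired. We shouldn't call that twice as much peroxidised lipid, because the ratio isn't calibrated that way. We can keep the condition and go ahead, since an antioxidant that halved the response would give about 0.45, which we should readily resolve.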